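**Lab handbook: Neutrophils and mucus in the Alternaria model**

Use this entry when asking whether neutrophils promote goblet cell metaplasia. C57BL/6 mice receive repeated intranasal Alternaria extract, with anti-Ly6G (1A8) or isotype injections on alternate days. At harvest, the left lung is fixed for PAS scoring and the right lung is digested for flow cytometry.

1. Count eosinophils per lung as well as neutrophils, because eosinophils in allergic tissue can express Ly6G and be depleted too.
2. Keep Ly6G out of both gates, since treatment masks it. Eosinophils are Siglec-F-positive, CD11b-positive and CD11c-low.
3. If eosinophils decline, run anti-CCR3 with its own isotype to test that loss alone. It must preserve neutrophils and at least match the eosinophil reduction.
4. Attribute a mucus change to neutrophils only if eosinophils persisted or their removal did nothing. If both antibodies work, eosinophil loss could explain both.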